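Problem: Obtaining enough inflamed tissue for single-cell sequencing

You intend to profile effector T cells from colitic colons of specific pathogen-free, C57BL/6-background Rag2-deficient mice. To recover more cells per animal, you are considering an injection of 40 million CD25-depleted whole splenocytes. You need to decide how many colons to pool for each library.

Solution: Correct the dose before estimating yield, or you will sequence healthy colons. Forty million cells prevent the colitis that 20 million cause, because the enlarged conventional CD4 pool, B cells and leftover CD25−Foxp3+ cells together confer protection.

Inject 20 million intravenously. If you need more donor T cells, deplete B220+ cells too and count 20 million afterward. Monitor closely and harvest by day 28, or earlier at humane endpoints, as the disease is usually fatal. Verify inflammation histologically, then base pooling on the recovery from those colons.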